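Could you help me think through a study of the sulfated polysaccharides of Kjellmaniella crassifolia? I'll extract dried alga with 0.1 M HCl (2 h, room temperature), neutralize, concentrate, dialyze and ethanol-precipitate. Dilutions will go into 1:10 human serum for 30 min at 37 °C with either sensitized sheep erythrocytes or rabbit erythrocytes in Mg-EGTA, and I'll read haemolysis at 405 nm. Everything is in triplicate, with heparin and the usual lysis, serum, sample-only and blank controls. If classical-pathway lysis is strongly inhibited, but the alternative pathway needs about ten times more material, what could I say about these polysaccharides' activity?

If I imagine this conclusion proving wrong despite good controls, I first look at extraction, because heparin can't reveal damage to the algal material. Acid can remove sulfate and shorten fucans, and both changes weaken complement inhibition. But substantial damage generally takes heat or much longer exposure. Two hours in 0.1 M HCl at room temperature, with neutralization before concentration, is a mild, conventional extraction. Any modest loss would understate potency, and it would hardly create strong inhibition.

Next I wonder whether the two assays are comparable. They use different cells and buffers, so tenfold isn't a ratio of binding affinities. Still, at 1:10 serum the classical pathway usually has plenty of reserve, while the alternative pathway is nearer its dilution limit. That should, if anything, make the alternative pathway easier to suppress, so it is unlikely to manufacture this preference.

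Finally, I ask whether lysis could fall for another reason. Co-extracted alginate might bind the calcium that C1 needs, but acid leaves most alginate insoluble, and microgram-per-millilitre doses offer too few sites to exhaust the usual buffer calcium. I would worry only if inhibition required hundreds of micrograms per millilitre or more. Direct interference with early classical components, a familiar property of sulfated polyanions, is much likelier.

I would therefore say that this polysaccharide preparation inhibits human complement-mediated haemolysis in vitro, with about tenfold greater potency against the classical pathway under these conditions. I would report both IC50 values by mass alongside heparin, with the extract's sulfate and sugar content. The pattern suggests action at C1, C4 or C2 more than at the shared terminal steps. Naming the target, or separating blockade from component consumption, would take add-back and activation-fragment measurements, but the activity finding stands.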